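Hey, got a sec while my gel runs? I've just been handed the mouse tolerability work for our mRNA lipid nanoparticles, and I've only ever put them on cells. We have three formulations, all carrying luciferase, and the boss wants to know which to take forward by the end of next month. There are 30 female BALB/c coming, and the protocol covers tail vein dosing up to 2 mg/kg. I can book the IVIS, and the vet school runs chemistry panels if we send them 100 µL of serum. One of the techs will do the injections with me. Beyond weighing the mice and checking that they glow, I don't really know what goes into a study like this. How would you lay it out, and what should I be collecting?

I'd run one single-dose comparison and pick the formulation with the best expression at a well-tolerated dose.

1. Acclimate for a week, then randomize across cages: three formulations at 0.5 and 2 mg/kg RNA, four mice each, plus four buffer controls and two spares.
2. Check size, encapsulation and endotoxin. Dose by encapsulated RNA in about 100 µL, warming tails first and recording misses. Start with one high-dose mouse per formulation a day early.
3. At 6 hours, image 10 to 15 minutes after 150 mg/kg luciferin IP, using short exposures because liver signal saturates easily. If your protocol allows, take a small bleed for IL-6 and MCP-1.
4. Weigh before dosing and at 24 hours. Score posture and activity over the first hour, at 6 hours and next morning, with humane endpoints agreed beforehand.
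5. Bleed terminally at 24 hours, before transient injury fades. Collect at least 400 µL to be sure of 100 µL serum, and request ALT, AST, ALP, bilirubin, BUN and creatinine.
6. Weigh liver and spleen, fix slices in formalin for H&E, and freeze some.

Compare expression at the low dose and toxicity at the high one. Four per group only reveals large differences, so break ties on stability and ease of manufacture. Book histology now, as it's likeliest to threaten your deadline.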